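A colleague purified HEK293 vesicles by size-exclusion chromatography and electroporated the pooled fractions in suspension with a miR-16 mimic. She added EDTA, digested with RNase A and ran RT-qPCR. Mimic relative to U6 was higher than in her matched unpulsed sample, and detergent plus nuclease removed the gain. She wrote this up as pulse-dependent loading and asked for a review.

Signal in this assay comes from enclosed mimic plus any external mimic that escapes digestion. When vesicles sit on antibody beads, adsorbed RNA can make the external share large enough to conceal loading, and the beads need poly(A) blocking beforehand. Her vesicles came from a sizing column and were pulsed in suspension, so that source is absent. Carrier would have no beads to block and could reduce measured loading. Her unpulsed comparison is appropriate, and the detergent control supports enclosure. She should report the enrichment as planned.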